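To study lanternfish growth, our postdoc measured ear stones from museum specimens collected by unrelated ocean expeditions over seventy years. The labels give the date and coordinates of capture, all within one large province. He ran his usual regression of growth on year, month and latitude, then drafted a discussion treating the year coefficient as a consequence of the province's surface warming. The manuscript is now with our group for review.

That interpretation needs evidence that the collection sites got warmer through the record. If later expeditions worked at colder longitudes, sampled temperatures could fall while the province warmed, and his covariates would not correct it.

Using one surface temperature grid, he should fit month, centered latitude and year to the collection cells and months, weighted like his specimens. He should repeat this on the entire provincial grid and compare the year slopes with their uncertainty. If they conflict, his growth trend describes the collection sites, and crediting regional warming requires more evidence.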